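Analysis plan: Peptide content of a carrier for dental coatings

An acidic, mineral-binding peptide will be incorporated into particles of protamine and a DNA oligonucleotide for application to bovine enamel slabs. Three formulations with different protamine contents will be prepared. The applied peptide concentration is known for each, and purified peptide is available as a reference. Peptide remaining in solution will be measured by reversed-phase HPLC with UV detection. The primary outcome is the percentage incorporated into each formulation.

An estimate based on peptide-only standards could understate incorporation and distort the comparison between formulations. Where protamine is scarce, acidic peptide can be partly retained in the instrument and released in the subsequent run, even with a stronger gradient. Standards would then lose more signal than supernatants holding leftover protamine. Every standard and supernatant will therefore receive the same protamine addition.

1. We will remove particles first, since added protamine could alter binding. Samples will be spun twice for two hours at about 21,000 g and 4 °C, with the supernatant transferred between spins.
2. At least four standard concentrations will be prepared in water, each independently in duplicate.
3. Each 190 µL portion of standard or supernatant will receive 10 µL of 1.5 mg/mL protamine, adding 75 µg/mL regardless of what it already contains. Mixtures must remain clear.
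4. We will use a C18 column, 0.075% TFA and approximately 3.5–66.5% acetonitrile over 15 minutes, with detection at 215 nm. Protamine must separate from the peptide. Standards will open and close the series.
5. Before measuring samples, we will inject the highest standard with and without protamine, each followed by a protamine-only blank. Peptide must be negligible in the blank following the spiked standard.
6. We will confirm that peak area is constant from the spike level to the highest total protamine expected. Continued carry-over or a rising area will prompt a larger spike in all vials. Recovery of peptide added to a real supernatant will also be checked.
7. Calibration will use pre-spike concentrations, so the dilution cancels. Incorporation (%) will equal 100 × (1 − supernatant concentration / total applied concentration).

Turbidity or coelution will rule out the spike as specified. If precipitation occurs, we will try acidifying standards and separated supernatants before spiking, then revalidate.

Support for this procedure is qualitative and limited to one peptide on one system, and its mechanism is unproven. The spike level will remain provisional until these checks pass.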